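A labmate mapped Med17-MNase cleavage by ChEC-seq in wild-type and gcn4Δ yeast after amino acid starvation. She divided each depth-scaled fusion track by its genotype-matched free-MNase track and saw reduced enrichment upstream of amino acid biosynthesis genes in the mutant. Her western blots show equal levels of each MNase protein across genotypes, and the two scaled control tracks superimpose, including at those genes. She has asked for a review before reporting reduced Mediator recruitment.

ChEC-seq reads arise when calcium activates MNase and the enzyme cuts nearby exposed DNA. A fusion cuts preferentially around its binding sites, while free MNase reports the cutting expected from accessibility alone. Their ratio estimates enrichment over background.

That ratio becomes misleading when a mutation changes the control's own expression or cleavage, because a larger denominator then passes for lost binding. In such cases, upstream signal is better referenced to unbound transcription end sites in the same library. Here, however, protein levels match and the control tracks coincide at the very genes being tested. The denominator is stable, so her normalization is appropriate.

She should finish as planned. For each gene, she can sum counts per million over the 500 bp upstream of the start site, calculate log2(fusion/free MNase), and subtract the wild-type value from the mutant value. Provided that replicates agree, she can compare enrichment between genotypes across the biosynthesis gene set with a Wilcoxon rank-sum test. A clear decrease supports her reading that Mediator recruitment there depends on Gcn4.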